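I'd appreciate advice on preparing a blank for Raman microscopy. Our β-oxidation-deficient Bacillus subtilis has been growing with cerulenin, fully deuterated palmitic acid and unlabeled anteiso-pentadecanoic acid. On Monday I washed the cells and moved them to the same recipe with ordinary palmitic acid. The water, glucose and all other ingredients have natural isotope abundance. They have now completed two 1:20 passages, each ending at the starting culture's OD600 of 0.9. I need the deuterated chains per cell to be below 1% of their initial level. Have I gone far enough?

Yes, you can harvest these cells. The fraction of the original label left per cell is the product of the two dilutions, 1/20 × 1/20, or about 0.25%. That is fourfold below your limit.

Such a calculation becomes unreliable when the chains you want to remove are ones the bacterium can make. If you were clearing native fatty acids, synthesis that escaped cerulenin could replace them. I would then tell you to allow five to eight passages, follow each by GC/MS and keep a control without fatty acids.

You, however, are removing a fully deuterated chain in a medium with no enriched source of deuterium. The cells cannot make more of it, however well or badly the inhibitor works. Washing removed the outside supply, and growth simply divides the remaining label among more cells.

Collect and wash the culture as usual, then record the blank with the settings used for your labeled samples. In your methods, describe the label as diluted approximately 400-fold by growth. No extra passages are needed for this purpose.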